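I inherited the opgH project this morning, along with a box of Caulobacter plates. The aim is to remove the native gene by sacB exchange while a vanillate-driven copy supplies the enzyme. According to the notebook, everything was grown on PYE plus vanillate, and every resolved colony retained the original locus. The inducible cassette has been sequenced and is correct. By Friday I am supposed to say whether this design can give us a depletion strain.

A quick verdict that the cassette cannot complement would condemn a design that may be sound. These plates only tell me that nobody recovered the deletion on PYE. That can happen even when the completed strain would thrive on PYE with inducer. Perhaps cells with altered periplasmic glucans cannot withstand selection at such low osmolarity.

So I will keep the plasmids and move the whole construction to M2G. My plates need 1.5% agar, autoclaved in water and cooled before I add the rest: 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 0.5 mM CaCl2, 10 µM FeSO4-EDTA and 0.3% glucose.

I don't know where cells are lost, so every broth and plate from recovery through patching will be M2G with 0.5 mM vanillate. At 30°C, each plating should take three to five days. Then I will genotype about two dozen sucrose-resistant, kanamycin-sensitive clones from outside the arms and test their inducer dependence.

On Friday I will report that the rebuild is under way. Success would vindicate the design without proving the osmotic explanation, since M2G also changes nutrition.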